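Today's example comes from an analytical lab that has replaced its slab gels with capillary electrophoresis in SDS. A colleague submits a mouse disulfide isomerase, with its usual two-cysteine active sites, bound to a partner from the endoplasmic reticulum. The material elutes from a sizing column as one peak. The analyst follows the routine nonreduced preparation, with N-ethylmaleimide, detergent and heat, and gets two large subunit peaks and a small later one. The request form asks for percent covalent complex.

Before you integrate anything, think about what happened in the tube. The cysteine holding these proteins together has a neighbor whose job is to resolve that very bond. You added N-ethylmaleimide, or NEM, to cap it. But if it is tucked inside the folded complex, it stays uncapped, and when the protein opens it can reach the disulfide before NEM reaches it. Most of your complex may be gone before injection. Would more NEM help, or a longer wait? You may just get the same low answer very reproducibly.

Here is what you do. First, run the purified material reduced and work out the molar ratio, allowing for each subunit's detector response. That tells you how much was associated.

Second, give an aliquot 20 mM NEM for 10 minutes at room temperature, add nonreducing SDS buffer and heat for 5 minutes at 95°C. Normalize to an internal standard, divide the partner's nonreduced monomer area by its reduced area, and subtract from one. Be suspicious if that falls far short of the associated fraction.

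Third, and this matters most, replace the resolving cysteine with alanine and run that complex alongside. A big jump implicates the residue you removed. Should the partner misfold, supply another isomerase that won't co-purify.

Fourth, do each active site separately and insist on wild-type migration, because the wrong mutation can catch an unnatural species.

Fifth, remove the partner's suspected linking cysteine. If it stays stable but now purifies alone, association probably depends on the disulfide.

Finally, write "at least" before the wild-type number, and put the ratio and mutant number next to it. The mutant can accumulate a normally brief linkage, so don't substitute its value. And since the burial explanation rests on indirect evidence from very few complexes, run these controls on yours instead of borrowing a correction factor.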